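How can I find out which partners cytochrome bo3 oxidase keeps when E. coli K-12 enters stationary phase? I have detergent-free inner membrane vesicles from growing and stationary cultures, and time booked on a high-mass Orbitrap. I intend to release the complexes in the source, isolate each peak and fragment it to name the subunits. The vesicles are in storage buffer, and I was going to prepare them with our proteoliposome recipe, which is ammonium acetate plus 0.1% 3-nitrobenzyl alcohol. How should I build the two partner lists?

Your vesicles come from cells, so they carry roughly 30–50 lipids per protein, whereas that recipe suits up to 1,000. They need less supercharging, and they aggregate readily, which can end the spray before a partner is identified. Prepare both samples in 500 mM ammonium acetate with 5% (v/v) plain glycerol instead. Glycerol supercharges mildly and stabilizes membranes through long fragmentation runs. That concentration is only a starting point, so check resolved complexes and spray lifetime with and without it. Then build both lists at identical settings, remembering that deeply embedded partners can go undetected.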